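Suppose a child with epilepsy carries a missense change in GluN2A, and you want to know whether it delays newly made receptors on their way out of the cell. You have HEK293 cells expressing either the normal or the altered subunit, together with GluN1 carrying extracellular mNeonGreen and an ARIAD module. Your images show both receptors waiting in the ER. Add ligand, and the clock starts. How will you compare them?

Most of you would measure overlap with GM130. Expect a flat line, even for wild type. Unlike GluN1/GluN3A, these receptors reach the plasma membrane without visibly collecting in the Golgi, so that line cannot diagnose retention.

Instead, release for sixty minutes, fix, and stain the external tag without permeabilizing. Subtract background, divide staining by each cell's own green fluorescence, and compare with released wild type, keeping unreleased controls.

Findings vary between laboratories, so try both measurements on your normal receptor first, with GluN3A at thirty minutes showing what Golgi enrichment looks like.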